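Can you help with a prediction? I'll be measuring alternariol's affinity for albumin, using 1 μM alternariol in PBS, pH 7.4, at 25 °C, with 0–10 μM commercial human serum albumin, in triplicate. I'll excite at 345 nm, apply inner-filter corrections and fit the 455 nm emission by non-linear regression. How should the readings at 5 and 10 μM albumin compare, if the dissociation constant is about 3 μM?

The comparison depends first on the fraction of alternariol bound. Since 1 μM ligand is not negligible beside a dissociation constant of 3 μM, the quadratic form of the one-site equation is appropriate. At 5 μM albumin, the complex concentration is (9 − √61)/2, or about 0.59 μM. At 10 μM, it is (14 − √156)/2, or about 0.76 μM. Alternariol fluoresces on its own, and binding to albumin is expected to enhance its emission, so the reading should be the free-ligand signal plus an increment proportional to these values.

One possible complication is fluorescence from the albumin itself, which would rise with added protein and would survive inner-filter correction. Tryptophan and tyrosine absorb negligibly at 345 nm, but commercial albumin can carry oxidation products and bound impurities that emit weakly in the blue. This background would double between 5 and 10 μM, whereas the binding increment rises by a factor of only 1.27. To push the combined ratio to 1.5, the background at 5 μM would have to be nearly half as large as the binding increment. That is unlikely for trace fluorophores beside a micromolar fluorescent ligand excited near its absorption band. A smaller background could still bias the fitted constant somewhat, so albumin-only blanks are worth subtracting, but it should not change the shape of the comparison.

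The 10 μM reading should therefore be modestly higher than the 5 μM reading, with about 76% versus 59% of the alternariol bound. The increase above the albumin-free reading should be about 27% greater at 10 μM. The total signal will differ by less because free alternariol also emits. For example, an illustrative threefold enhancement on binding would give readings of 2.2 and 2.5 times the starting value, about 15% apart. The curve should be flattening at 10 μM without having reached its plateau.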